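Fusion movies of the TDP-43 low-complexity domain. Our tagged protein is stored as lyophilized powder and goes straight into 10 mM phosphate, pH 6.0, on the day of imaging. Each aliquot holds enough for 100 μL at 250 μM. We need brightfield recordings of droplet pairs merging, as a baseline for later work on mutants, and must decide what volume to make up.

1. Make the aliquot up to 625 μL, giving 40 μM. This sticky domain fuses in a narrow window, and more protein can give tiny droplets that only stick together.
2. Confirm the pH, because powder carries residual acid.
3. Judge by size and merging at equal ages. An overloaded sample can look as clear as one near saturation.
4. Dilute stalled samples with the same buffer and watch for several minutes, since droplets may enlarge and cloudiness may rise.
5. Check 20 and 80 μM too, because the starting value rests on limited evidence from one construct.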